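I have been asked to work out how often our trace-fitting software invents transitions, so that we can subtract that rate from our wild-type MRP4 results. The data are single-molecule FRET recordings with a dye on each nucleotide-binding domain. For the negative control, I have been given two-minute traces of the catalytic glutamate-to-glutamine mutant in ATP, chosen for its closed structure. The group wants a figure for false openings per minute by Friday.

Calling every opening false assumes that this mutant stays shut. Its structure only tells me that closed molecules are common. The mutant can escape by reversing closure, and in the related bovine MRP1 it reopens in roughly half a minute, just like wild type. I could be subtracting real events.

I will first measure closed occupancy and bleach-corrected dwell time for both the mutant and vanadate-trapped wild type. A usable control must clearly outlast untrapped wild type and rarely open within two minutes. If neither qualifies, these samples cannot supply the error rate.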